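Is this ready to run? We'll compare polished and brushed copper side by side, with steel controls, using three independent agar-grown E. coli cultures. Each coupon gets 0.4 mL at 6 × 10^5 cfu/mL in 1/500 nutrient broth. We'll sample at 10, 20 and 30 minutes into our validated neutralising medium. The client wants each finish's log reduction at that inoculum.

Continued killing after recovery is the usual fear, but your validated neutraliser covers it. What I looked at was your use of a surface that keeps releasing its agent, because dose-per-cell arithmetic can mislead when results from such a source are carried to another cell load.

With copper, that arithmetic predicts strong protection in dense suspensions, yet E. coli can suffer a similar log reduction from 10^5 to 10^9 cfu/mL, probably because the ions are replaced. Not every lab finds this, so it needs checking whenever a result is extended across densities.

Your client, however, is asking about the very density that you will measure, so nothing is being extrapolated. Pre-culture and contact time, the stronger influences, are also matched between finishes. Run it as written, and report log10(steel count / copper count) for each finish at each time.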